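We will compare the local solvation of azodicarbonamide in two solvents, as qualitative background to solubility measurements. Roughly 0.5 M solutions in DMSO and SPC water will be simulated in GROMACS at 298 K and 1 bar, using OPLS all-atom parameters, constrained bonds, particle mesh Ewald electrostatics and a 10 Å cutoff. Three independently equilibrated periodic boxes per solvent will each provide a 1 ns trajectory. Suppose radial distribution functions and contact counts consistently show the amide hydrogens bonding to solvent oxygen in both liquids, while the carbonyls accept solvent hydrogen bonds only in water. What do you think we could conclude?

Let's draw the partners first. Azodicarbonamide has amide hydrogens that donate hydrogen bonds and carbonyl oxygens that accept them. Water can play both roles, whereas DMSO is a strong acceptor whose methyl groups offer only weak contacts. The proposed pattern is therefore what we would expect chemically.

Could SPC water be misleading us? A different water model could shift peak heights, coordination numbers and bond lifetimes. To change our reading, though, it would have to practically abolish water's donation to an exposed carbonyl or its acceptance from an amide. Differences among ordinary water models are far smaller than that.

We should also consider concentration. Azodicarbonamide is barely soluble in water, so 0.5 M is heavily supersaturated. Crystallisation within 1 ns is unlikely, but some clustering could occur and lower the solvent contact counts, which we can check from solute–solute contacts in the same trajectories. Clustering would hide some sites from water, but it would not create the observed difference in which bonds form. It mainly stops us treating the counts as dilute-solution values.

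So we can conclude that, in these models, both solvents accept hydrogen bonds from the amide groups, while only water also donates conventional hydrogen bonds to the carbonyls. These contacts exchange over picoseconds to tens of picoseconds, so our sampling is adequate for that qualitative picture. It is sound background to the solubility measurements, although it does not rank solubilities, which also depend on interaction strengths and the cost of reorganising each solvent.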